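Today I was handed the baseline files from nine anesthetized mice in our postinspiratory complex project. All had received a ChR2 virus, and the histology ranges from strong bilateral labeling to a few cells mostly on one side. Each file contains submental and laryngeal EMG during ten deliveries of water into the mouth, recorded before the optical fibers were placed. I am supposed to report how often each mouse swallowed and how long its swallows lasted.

Does the patchy labeling change how I score these? It would matter if light were driving the responses. Stimulating a sparse, uneven set of ChR2 neurons can activate both muscle groups with the laryngeal peak first, in bursts that stay inside the pulse and grow with its length. Those would need a category apart from swallows.

These files were recorded before the fibers went in, however. Water recruits swallowing through the normal sensory route, regardless of how many cells carry the opsin. There is no partial optical recruitment to account for and no pulse length to regress against, so ordinary scoring is appropriate.

I will rectify and smooth the channels and mark swallows by the usual submental peak followed by a laryngeal peak. I will measure duration from the onset to the end of swallow activity. For each mouse, I will report the fraction of deliveries that produced a swallow and the mean duration. If one never swallowed, I will check its anesthesia log. All nine go through the same analysis.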